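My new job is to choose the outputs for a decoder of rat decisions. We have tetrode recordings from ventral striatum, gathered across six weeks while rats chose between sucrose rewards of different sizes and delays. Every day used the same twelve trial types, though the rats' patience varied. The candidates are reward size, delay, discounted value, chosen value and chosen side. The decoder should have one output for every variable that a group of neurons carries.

Data like these accumulate a few cells at a time, each day under slightly different preferences. Neurons coding the same subjective value therefore have different profiles, which broadens their cluster. Discounted value also correlates with size and delay, so neighbouring clusters may fuse. If I let the best cluster match set the count, my decoder could lack real outputs.

I will pool days with similar discounting, centre and normalise the profiles and candidates, and mirror the profiles. After checking for clustering against category-free simulations, I will compare spherical k-means labels (U) with nearest-signed-variable labels (V) across cluster counts and subsets. The score is adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), using mutual information MI, its chance level E[MI] and entropy H.

That tells me which subset fits best at each size. Regression will choose the size, with each added variable having to explain at least 5% more of the responses. I know of no established shortfall for striatum, so I will plant known variables in simulations with our correlations, noise and daily variation, and count how many come back.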